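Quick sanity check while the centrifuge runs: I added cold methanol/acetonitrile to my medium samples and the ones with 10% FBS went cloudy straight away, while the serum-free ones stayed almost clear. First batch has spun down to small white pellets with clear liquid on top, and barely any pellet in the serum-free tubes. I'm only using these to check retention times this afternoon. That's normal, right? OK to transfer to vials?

Yes, that's normal, and you can transfer them. The solvent precipitates the FBS proteins, while serum-free medium has very little to precipitate. Take the clear supernatant, leaving a little above the pellet, and respin any you disturb. Make up your standards in the same solvent mix, since it can affect retention and peak shape.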